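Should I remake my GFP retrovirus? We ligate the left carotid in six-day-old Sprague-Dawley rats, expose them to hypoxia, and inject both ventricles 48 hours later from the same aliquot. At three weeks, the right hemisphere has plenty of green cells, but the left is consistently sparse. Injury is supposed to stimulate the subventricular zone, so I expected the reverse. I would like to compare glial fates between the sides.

Your right hemispheres show that the stock works. Sparse labeling on the left is expected at this timing, probably because injury killed many dividing progenitors before the virus arrived. The stem cells that expand are too rare to compensate. Count labeled cells in matched regions, calculate R = left/right, and examine about 1/R times as much left tissue. The deficit's size is poorly established, so use your own value. For each fate, multiply its left/right percentage ratio by R to compare actual numbers, since a larger share can still mean fewer cells.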